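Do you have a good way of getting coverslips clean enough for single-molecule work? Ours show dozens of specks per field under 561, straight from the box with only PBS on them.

Yes, sonicating in detergent and then KOH, followed by plasma cleaning if you have it, usually gets you down to a few specks per field. Untreated coverslips are often this dirty, but PBS can be too, so use a fresh, clean batch when you test them.

1. Stand #1.5 coverslips in a PTFE rack inside a beaker kept only for this job, and handle them by the edges with clean forceps.
2. Sonicate for 20 minutes in 2% Hellmanex, then rinse five times in ultrapure water.
3. Sonicate for 10 minutes in spectroscopic grade ethanol and rinse again.
4. Sonicate for 20 minutes in fresh 1 M KOH, wearing gloves and eye protection. Don't leave them soaking, because it etches the glass.
5. Rinse five times, sonicate for 5 minutes in ultrapure water, and blow dry with filtered nitrogen. Droplets left to evaporate deposit specks.
6. Treat with air or oxygen plasma for about 5 minutes just before use, or with UV-ozone for 20 to 30 minutes.

Keep them in a closed, clean container and use them within a day or two. Avoid tissues and marker pen, both of which shed fluorescent material.

To check the result, image one coverslip at your real laser power, first with ultrapure water, then with PBS, then with any coating. Whichever addition brings the specks back is your source. Specks that accumulate over time usually come from the solution, while those that stay put when you move the stage are in the optics or camera.

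If the glass is still dirty, bake it at about 500 °C for an hour or two in a ceramic rack and cool it slowly, which is also convenient for large batches. Piranha works too, but needs training and a fume hood, and must never meet solvents.

Clean glass is very sticky, so passivate with PEG-silane for purified proteins, or add filtered fibronectin or polylysine for cells.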